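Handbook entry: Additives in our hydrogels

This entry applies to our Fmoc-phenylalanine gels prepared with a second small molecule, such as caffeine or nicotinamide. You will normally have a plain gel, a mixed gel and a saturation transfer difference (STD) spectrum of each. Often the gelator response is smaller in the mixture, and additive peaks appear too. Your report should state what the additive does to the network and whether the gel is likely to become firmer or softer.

Locate both components before interpreting STD. Displacement reasoning assumes a fixed number of sites, but fibres can incorporate even bulky, exchanging additives. Slower release and a larger free pool can both lower gelator STD, so the drop cannot predict stiffness.

1. Prepare a control with identical gelator concentration, because replacing gelator with additive dilutes it.

2. Once intensities plateau, integrate fully relaxed proton spectra against a coaxial standard. Rigid material is invisible, so solid fraction = 1 − visible/total concentration.

3. Record carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra to detect rigid additive. Keep gels wet, because drying precipitates solutes. Broad peaks suggest disordered incorporation. Sharp peaks matching pure additive, with extra powder diffraction reflections, indicate separate crystals.

4. Saturate only the network, for example at 0 ppm against a 40 ppm reference, for 0.25–6 seconds. Calculate STD = (I₀ − Isat)/I₀ and fit STDmax[1 − exp(−kt)]. Compare initial slopes, STDmax × k, to limit relaxation and rebinding bias.

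5. Combine the results, since none suffices alone. Additive STD with broad CP/MAS peaks supports incorporation, and stiffening is plausible if more gelator is also solid. Weak STD without those peaks suggests surface contact, possibly with unchanged stiffness. Neither signal suggests dissolved additive. If dissolved gelator then rises, expect softening and follow gelation kinetics for hindered nucleation or growth.

6. Cross-check with variable-temperature proton T₁. Incorporated, exchanging additive tracks the gelator, with similar values across its protons that diverge on melting. Free additive behaves as in solution. Strong negative additive–gelator nuclear Overhauser effects also support association.

7. Confirm by rheology, because the evidence behind this scheme is narrow and slower release is inferred. Treat modulus or STD differences near 10% as possible noise, and remember that STD misses molecules that exchange too slowly.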